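A faint brainstem nucleus, scanned a day after manganese is injected into mouse cortex, is easily taken for a minor target. Yet it may have been brighter within hours of the injection. Transport is fast, and removal probably outruns delivery once the injection site empties. Any pool with an inflow and an outflow can be past its peak when it is finally inspected.

The following case concerns a pool that we fill deliberately.

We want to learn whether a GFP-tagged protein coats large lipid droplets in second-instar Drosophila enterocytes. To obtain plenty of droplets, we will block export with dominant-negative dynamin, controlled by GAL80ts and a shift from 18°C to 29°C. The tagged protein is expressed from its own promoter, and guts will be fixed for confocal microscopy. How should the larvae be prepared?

The design relies on a store staying full while material continues to pass through it. The enterocyte corresponds to the brainstem nucleus, dietary lipid to the arriving manganese, and fixation to the scan. If supply weakens while consumption continues, a late preparation will offer few large droplets, and a scarcity of fluorescent rings might be blamed on the protein.

The analogy cannot supply the schedule, which is a property of this tissue. Dynamin inhibition raises droplet numbers within 3 hours and fills most of the posterior midgut with large droplets by 6. By 24 hours they are strongly reduced, possibly because absorption also depends on dynamin.

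Grow the larvae nearly to the required stage at 18°C, place them on food already at 29°C, and fix at about 6 hours. Confirm loading in siblings with Nile red before scoring the protein's location.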